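Weak interferon staining in sooty mangabey blood cells is easily misread as an inability to respond. These monkey cells react quickly and shut down early, so blocking secretion late traps little of what they made.

Likewise, mineralized cell-laden gels implanted under mouse skin without a bone-inducing factor can lose their mineral within weeks, possibly because retained growth factors act only briefly. Late scans find nothing. Both measurements arrive after their target has faded.

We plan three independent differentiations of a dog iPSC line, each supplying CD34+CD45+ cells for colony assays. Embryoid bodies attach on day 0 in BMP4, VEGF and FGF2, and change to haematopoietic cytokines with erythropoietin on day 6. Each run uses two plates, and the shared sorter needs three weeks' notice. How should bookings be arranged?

The booking fixes the moment of observation, as the secretion block and scan do. Progenitors are the fading target, though why they fade is unknown. Booking day 12 could leave all three replicates empty and a good line condemned.

These apparently primitive cells peak around days 6–7, without needing days in the new medium, and can disappear by day 9 while floating cells multiply. Unlike implant mineral, they have no established additive to preserve them, so schedule accordingly.

1. Pilot daily CD34/CD45 staining on days 5–9.
2. Book each replicate for day 7 after plating, unless the pilot disagrees.
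3. Stagger platings to supply days 6, 7 and 8 per booking.
4. Raise yield with extra wells, keeping the harvest day fixed.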